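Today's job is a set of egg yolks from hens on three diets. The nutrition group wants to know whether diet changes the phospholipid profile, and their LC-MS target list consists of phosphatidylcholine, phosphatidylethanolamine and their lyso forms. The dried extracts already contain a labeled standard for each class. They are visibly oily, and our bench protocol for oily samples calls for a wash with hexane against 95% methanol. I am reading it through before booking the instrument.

Is there anything here that the wash would throw away? The trouble with 5% water arises when ceramides are being measured. They shift toward hexane as the methanol gets wetter, and can lose more than half the signal they would give with anhydrous methanol. Cholesterol behaves similarly. For a ceramide assay I would drop to about 2% water.

This list contains only phosphatidylcholine, phosphatidylethanolamine and their lyso forms. All of them favor the methanol layer at 5% water, and the water makes little difference to them or helps slightly. It also keeps triglyceride out of that layer, which is what I want. The bench protocol suits the job as written.

I will add 2 mL of hexane and 1 mL of 95% methanol to each dried portion, vortex three times for 30 seconds and centrifuge for five minutes. Then I will remove the upper layer, dry the lower one under nitrogen at 30°C and reconstitute it. I will quantify against the class standards with our normal quality controls, and I can book the instrument now.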